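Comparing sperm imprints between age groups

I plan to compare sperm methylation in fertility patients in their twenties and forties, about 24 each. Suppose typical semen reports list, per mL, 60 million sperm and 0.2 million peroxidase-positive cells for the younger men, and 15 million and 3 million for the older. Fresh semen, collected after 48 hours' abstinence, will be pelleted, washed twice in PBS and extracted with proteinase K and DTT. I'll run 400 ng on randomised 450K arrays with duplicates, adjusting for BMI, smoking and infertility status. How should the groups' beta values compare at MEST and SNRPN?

MEST and SNRPN are methylated on the maternal allele, so their imprinting control regions are almost unmethylated in sperm but about 50% methylated in somatic cells. That makes it important to know whose DNA reaches the array. Pelleting and washing in PBS retains leukocytes, and proteinase K with DTT extracts them along with the sperm.

Each leukocyte carries twice the DNA of a sperm. In your younger men, leukocytes would supply 0.4 of every 60.4 million haploid genomes, or about 0.7%. In the older men, they would supply 6 of every 21 million, or about 29%. Multiplying by 50% methylation gives added beta values of roughly 0.003 and 0.14. The peroxidase test misses lymphocytes and many macrophages, so the somatic share could be higher. Duplicates would reproduce this difference faithfully, and adjusting for BMI, smoking and infertility status would not remove it.

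Expect the older group to read higher at both loci, roughly 0.15 to 0.20 against 0.02 to 0.05 allowing for array background, even if their sperm are identically methylated. This would resemble an age-related imprinting defect while reflecting leukocyte content. Before extraction, purify sperm on a density gradient, add somatic cell lysis if needed, and confirm purity by microscopy and at somatic marker sites such as DLK1. H19 offers another check, because contamination should pull it down from near-complete methylation as MEST and SNRPN rise. With clean sperm, I would expect both groups to be near zero, with little difference between them.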